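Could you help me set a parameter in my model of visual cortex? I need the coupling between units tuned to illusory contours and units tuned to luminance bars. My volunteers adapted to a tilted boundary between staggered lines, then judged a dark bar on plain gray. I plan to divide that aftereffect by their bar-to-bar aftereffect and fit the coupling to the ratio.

Each shift arises partly from shared contour processing and partly from resemblance between the adapting and test backgrounds. Only your denominator has matching backgrounds, so the fit could wrongly drive the coupling toward zero.

First, remeasure with the bar drawn over copies of your inducing lines, with the stagger removed. Retain gray and add short orthogonal lines as comparisons of equal mean luminance, each with its own unadapted baseline. Then fit to the matched condition, still expecting a ratio well below one. Evidence is limited, so report how the coupling varies across backgrounds.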